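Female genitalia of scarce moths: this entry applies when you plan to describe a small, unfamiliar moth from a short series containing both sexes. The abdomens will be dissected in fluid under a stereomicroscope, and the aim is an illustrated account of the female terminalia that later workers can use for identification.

Photograph the terminalia while they are still retracted. In Micrallo minutus, pouches packed with loose setae lose most of them on extension, so the customary extended view understates their contents. Other moths need checking individually.

1. Postpone brushing, squeezing and flushing until that picture is taken. Waiting costs little and may preserve lodged material.
2. If setae are lodged, repeat the view after handling in fluid, to reveal any early loss.
3. Extend slowly under the microscope and photograph again. Count shed setae at each stage to locate any loss.
4. If they escape during handling, first try imaging later females before that step. If they escape only on extension, try imaging just before extending.
5. Store each side's contents in its own labeled vial, and keep separate tools and dishes for each sex to exclude contamination.
6. Compare length, thickness and shape with setae of both sexes, and look for pouch sockets, which would suggest growth in place.
7. Describe any pouches separately from their contents. If neither pouches nor lodged material appear, finish the preparation normally.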